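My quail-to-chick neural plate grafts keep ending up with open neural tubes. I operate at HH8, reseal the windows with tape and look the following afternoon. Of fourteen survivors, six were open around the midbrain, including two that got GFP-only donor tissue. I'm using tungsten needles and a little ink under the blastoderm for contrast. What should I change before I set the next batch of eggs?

My best bet is that the grafts are mechanically hindering closure, with drying next and ink third. Two open GFP-only embryos point to the procedure, so don't read this as a phenotype yet. The midbrain should be closed by the following afternoon.

1. Improve the fit. The midbrain folds are just meeting at HH8, so a bulging graft or damaged hinge easily holds them apart. Use small, unilateral, stage-matched pieces lying flush, apical side up and correctly oriented. Spare the ventral midline and, if your experiment allows, the fold tips. Cut shallowly with freshly sharpened needles, and operate at three to four somites, before the folds touch.

2. Keep the embryo wet. Remove 2 to 3 ml of albumen so it clears the tape, cover it with Ringer's while working, and add a few drops away from the graft before sealing. Let the graft settle for 15 to 20 minutes in the sealed egg before moving it. Incubate at 38°C, well humidified and without rocking, and check that the tape hasn't lifted. Windowing alone can cause neural tube defects at this age.

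3. Check the ink. Some brands are toxic, so use one known to work on embryos, freshly diluted about 1:10 in Ringer's, in the smallest useful volume. Oblique light through a blue filter may let you skip it.

To separate these, add about six eggs each of window only, window plus ink, and a sham with the host's own piece cut out and replaced. The first group to show defects implicates that step. If only quail grafts fail, look at donor size, stage and handling, including any electroporation. Photograph grafts at placement and two to three hours later, since an edge that is already gaping suggests poor fit.

If windowed controls stay open, refill the eggs with albumen or saline to remove the air space once the graft has stuck, or use EC culture, which comfortably covers your overnight endpoint.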